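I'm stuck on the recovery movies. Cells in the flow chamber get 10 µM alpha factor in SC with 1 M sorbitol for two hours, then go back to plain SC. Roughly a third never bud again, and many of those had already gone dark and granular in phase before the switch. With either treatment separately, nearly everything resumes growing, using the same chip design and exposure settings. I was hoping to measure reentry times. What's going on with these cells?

Those cells are most likely dead. Together, 1 M sorbitol and high-dose alpha factor can kill a fraction this large, even though cells tolerate each alone. Turning dark and granular before the switch fits that, so washout can't be the main cause. I'd replace the sorbitol with 0.75 M KCl, which is at least as strong an osmotic shock but kills far fewer cells alongside pheromone. The reason is unclear, so check that it helps in your strain.

Confirm death by adding propidium iodide at about 1 to 2 µg/mL to both media and noting when cells stain. Run the same treatment in a tube and stain that too. If those cells survive, suspect confinement or light exposure acting on doubly stressed cells, and reduce the flow and imaging frequency.

Any that die just after the switch are probably bursting from the osmotic drop. Remove the pheromone while keeping the osmolyte to test that, or step down through 0.5 and 0.25 M. Cells that stay intact and unstained may just be slow, so film for another few hours.

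If you need sorbitol, or KCl still costs too many cells, try 0.5 M osmolyte and the lowest pheromone dose that holds arrest, perhaps 1 µM under flow or 100 nM or less for bar1 cells. Shorten the exposure if death persists. Your current movies are still useful: report the dead fraction separately, measure time to first bud among survivors, and treat living cells that haven't budded by the end as censored.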